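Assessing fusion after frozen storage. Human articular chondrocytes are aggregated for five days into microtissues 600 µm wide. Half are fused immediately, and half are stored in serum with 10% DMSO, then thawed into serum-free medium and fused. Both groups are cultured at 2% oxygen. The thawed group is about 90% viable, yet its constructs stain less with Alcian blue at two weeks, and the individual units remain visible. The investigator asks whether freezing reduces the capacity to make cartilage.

This design confounds freezing with the transfer that follows it. Removing DMSO and protein together can kill surface cells, presumably through a drop in the oncotic pressure that proteins exert. Dead surfaces then meet and persist as seams low in glycosaminoglycan. At a radius of 300 µm, a dead shell 10 µm deep holds only 1 − (290/300)³, or about 10%, of the cells, so the reported viability offers little reassurance.

Add a third matched group in which the two removals are separated. After a 37 °C thaw, rinse each millilitre in 10 mL of warm, DMSO-free medium containing 90% serum. Follow with five-minute warm soaks in 50% and 10% serum, and finish by washing into serum-free chondrogenic medium.

Map cell death by confocal live/dead imaging, including an ethanol-killed control, and compare interfaces and stained area after fourteen days. If the new group resembles the never-frozen one, freezing itself was not the main obstacle. Evidence for the size of this effect is preliminary, so retain the directly diluted group to measure it.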